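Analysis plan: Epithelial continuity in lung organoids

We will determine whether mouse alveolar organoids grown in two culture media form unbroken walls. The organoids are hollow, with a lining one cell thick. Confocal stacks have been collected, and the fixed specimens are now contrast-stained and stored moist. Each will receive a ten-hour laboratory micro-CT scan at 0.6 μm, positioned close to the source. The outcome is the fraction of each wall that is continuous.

Each organoid will be set in just-melted cocoa butter within a 4 mm straw, which we will sleeve in several layers of reflective Mylar. Otherwise, radiant heat could distort or blur the lining and mimic gaps. Settling time cannot prevent this heating, nor can realignment repair deformation. Walls will be segmented by intensity, since this crystalline fat images as an even background, and apparent gaps will be checked histologically. Because the sleeve's benefit is poorly quantified, we will first scan a spare with it and afterwards without it.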